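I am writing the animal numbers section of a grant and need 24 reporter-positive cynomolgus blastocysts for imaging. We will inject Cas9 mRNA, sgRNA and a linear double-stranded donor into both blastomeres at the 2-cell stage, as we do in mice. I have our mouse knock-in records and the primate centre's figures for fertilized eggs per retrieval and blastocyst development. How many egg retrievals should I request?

Most people would multiply the mouse knock-in rate by monkey blastocyst yield and divide 24 by the answer. That risks leaving you well short. Injection at two cells roughly doubles knock-in in mice, but in cynomolgus embryos you should expect it to do much worse than zygote injection. Waiting until four cells, nearer genome activation, appears worse again.

Change the protocol before budgeting. Inject 1–3 pl as soon as two pronuclei are visible, using Cas9 mRNA and donor at 100 ng/µl each and sgRNA at 50 ng/µl. Include CasRx mRNA at 100 ng/µl with three or four POLQ guides at 50 ng/µl each, which temporarily restrains a repair pathway that competes with knock-in.

Monkey evidence covers very few loci, so request a pilot of at least three collections, each split between POLQ and control guides. Measure y, the number of positive blastocysts per injected zygote, which includes losses from toxicity. With z injectable zygotes per retrieval, request 24/(y × z) retrievals, rounded up, plus a margin for variation between collections.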